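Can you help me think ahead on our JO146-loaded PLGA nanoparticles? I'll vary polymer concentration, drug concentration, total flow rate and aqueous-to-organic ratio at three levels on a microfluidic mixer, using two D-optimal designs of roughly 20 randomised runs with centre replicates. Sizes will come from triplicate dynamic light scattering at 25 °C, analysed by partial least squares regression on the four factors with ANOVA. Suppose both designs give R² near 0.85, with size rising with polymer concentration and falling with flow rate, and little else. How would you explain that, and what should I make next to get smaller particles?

Your PLGA starts dissolved, precipitates as water mixes in, and grows into particles until the available chains are used up. More polymer supplies more material per nucleus and raises viscosity, while faster flow shortens mixing and favours more numerous, smaller particles. Both trends fit that sequence.

JO146 can enter particles, remain dissolved or precipitate separately. Drug crystals could inflate the scattering size, but if they dominated you would expect a drug concentration effect and erratic, broad distributions. Residual solvent then travels with the particles into the cuvette, where it can swell them or bias the assumed viscosity. That would mainly track the aqueous-to-organic ratio, which has little effect, so neither is likely to explain your trends.

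I would read this as ordinary mixing-controlled nanoprecipitation, with the other two factors mattering little over your ranges. Next, make a batch at the lowest polymer concentration and highest flow rate tested, keeping the ratio at its centre value and scaling drug to polymer. If it matches the prediction, step modestly further, expecting diminishing returns. Check polydispersity and recovered JO146 after purification, since smaller particles from dilute polymer may leave more drug behind in the liquid.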